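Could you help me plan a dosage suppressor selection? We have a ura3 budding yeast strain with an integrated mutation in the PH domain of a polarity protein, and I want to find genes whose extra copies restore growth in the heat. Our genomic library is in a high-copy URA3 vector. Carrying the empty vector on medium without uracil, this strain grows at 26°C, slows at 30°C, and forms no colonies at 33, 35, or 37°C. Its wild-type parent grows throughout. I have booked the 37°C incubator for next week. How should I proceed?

Select at 37°C as planned, with an empty-vector control in every batch. One restrictive temperature is enough for this strain.

A lipid-binding mutant needs more care when it has been tested only on a cool plate and a hot one. Some fail at 35°C and recover at 37°C, possibly because heat raises PI(4,5)P2 enough to offset weak binding. You have already covered the intervening temperatures with the same strain, vector, and medium, and growth does not return.

1. Check the incubator with a thermometer on the shelf you will use.
2. Grow the strain at 26°C and transform it with the library. In parallel, transform it with empty vector to measure background, and with the wild-type gene to show what rescue looks like.
3. Plate on medium without uracil. Keep a measured dilution at 26°C to count transformants, aiming to cover the library several times over.
4. Let the selection plates recover overnight at 26°C, then move them to 37°C. Inspect them daily from the second day through the fifth, since partial suppressors grow slowly.
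5. Pick colonies and restreak them at 37°C beside both controls, keeping copies at 26°C.
6. Recover each plasmid and transform it into fresh mutant cells. Keep those that rescue again, which excludes colonies that grew because of a chromosomal change.
7. Sequence the insert ends, set aside clones carrying the original gene, and subclone the others to identify the gene responsible.

Report the confirmed genes as dosage suppressors at 37°C. You would need a fresh temperature series if you later truncated the protein or moved the mutant allele onto a plasmid, because its present profile might not carry over.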